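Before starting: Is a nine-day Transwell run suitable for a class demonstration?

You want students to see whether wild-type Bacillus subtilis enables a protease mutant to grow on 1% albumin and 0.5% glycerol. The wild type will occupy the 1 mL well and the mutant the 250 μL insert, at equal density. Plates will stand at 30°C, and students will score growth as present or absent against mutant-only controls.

Yes, this setup is suitable. Rescue on albumin can fail when non-producers make up most of the connected culture, as they do when they fill the large well. Here the wild type has that position, so mutants are only a fifth of the cells, and both strains grow robustly within nine days.

Effects on yield vary from lab to lab, and measuring them would require checking ratios and albumin levels through to plateau. Your students need only see whether rescue occurs. Keep the layout and score the plates on day nine.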